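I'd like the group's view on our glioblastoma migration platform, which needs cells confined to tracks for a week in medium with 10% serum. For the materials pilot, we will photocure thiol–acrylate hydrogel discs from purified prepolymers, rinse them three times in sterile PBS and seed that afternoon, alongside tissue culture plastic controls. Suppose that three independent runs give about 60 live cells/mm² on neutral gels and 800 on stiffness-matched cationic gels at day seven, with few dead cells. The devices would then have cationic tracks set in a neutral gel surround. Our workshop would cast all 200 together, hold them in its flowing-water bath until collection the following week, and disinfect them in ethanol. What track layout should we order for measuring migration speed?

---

A speed along a track only means something if the cells stay on it, and our evidence for that would be 60 against 800 live cells/mm². Those counts combine attachment, survival, division and retention over seven days. The neutral gel could be nearly empty because cells cannot grip it, or because something harmed them early on.

Does finding few dead cells settle that? Not really, since cells killed on the first day would detach and leave with the medium changes. And these discs are seeded hours after curing, with just three rinses, so they could still release initiator products or unreacted material. Purified prepolymers make that less likely, but do not remove what curing leaves behind. The plastic controls never meet those substances.

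The thriving cationic cultures are a better objection, because they argue against a poison common to both gels. Still, the formulations could cure or retain residues differently, even at matched stiffness. Neutral hydrated gels often do resist attachment, so I think poor adhesion is the likelier explanation, but the pilot has not isolated it.

Would the distinction matter if the surround stays empty either way? It would, because the workshop will wash the devices in running water for days and then put them in ethanol. That is a thorough extraction. If something leachable kept the neutral gel clear, production would remove it, and serum proteins might then let cells spread off the tracks. Thiol–acrylate networks also contain hydrolysable esters, so soaking could change their swelling or stiffness. Three repeats on fresh discs test neither possibility, and all 200 devices would share any failure.

So I would not order the full batch in any layout yet. Have the workshop make a few devices with plain, straight tracks and put them through the exact bath and ethanol treatment. Image them in 10% serum from initial attachment through day seven. If cells move along the tracks and still stop at the borders, order that layout. If they cross, the surround needs changing first.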